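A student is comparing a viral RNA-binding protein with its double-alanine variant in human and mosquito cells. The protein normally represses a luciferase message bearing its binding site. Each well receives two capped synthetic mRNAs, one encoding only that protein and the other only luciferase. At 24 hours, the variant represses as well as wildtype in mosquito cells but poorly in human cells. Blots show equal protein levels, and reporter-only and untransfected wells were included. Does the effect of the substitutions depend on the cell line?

A reporter reflects whichever sequences are active in the cells, so its interpretation depends on whether those can differ from the input.

Suppose wildtype starts at fraction p, and wildtype and mutant RNA multiply by factors W and M. The final wildtype fraction is f = pW / [pW + (1 − p)M].

In a replicon, polymerase errors supply rare revertants, and W can vastly exceed M. Then f can approach one within two or three days, making a defective mutant look healthy. That is when RNA from the permissive cells must be sequenced before interpreting the signal.

Here, neither mRNA encodes a polymerase, and nothing copies them. Both versions simply decay at similar rates, so W is approximately M and f stays near its negligible starting value. Sequencing recovered RNA is unnecessary.

The usual calculation therefore applies. Subtract the untransfected background, then compute repression = 1 − (signal with protein / reporter-only signal). Compare variant with wildtype within each line across independent transfections. If the difference holds, conclude that the substitutions impair repression more in this human line.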